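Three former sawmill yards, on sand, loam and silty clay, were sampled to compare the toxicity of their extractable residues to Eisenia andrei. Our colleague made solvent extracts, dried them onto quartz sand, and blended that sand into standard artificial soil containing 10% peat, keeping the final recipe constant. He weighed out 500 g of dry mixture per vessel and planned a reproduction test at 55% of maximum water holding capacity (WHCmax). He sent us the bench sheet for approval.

Most people would reach for the usual 40–60% of WHCmax, and here that is the right choice. The rule causes trouble when worms are housed in natural soils, especially fine ones, whose small pores hold water tightly. Those soils should be matched by suction, at about pF 1.6 (−40 hPa), which can take 65–80% of WHCmax. In this test, however, only the extracts reach the vessels. The pores of the yard soils play no part, and every worm lives in the same artificial mixture. No retention curves are needed, and he can proceed as follows.

1. Determine the batch's WHCmax by saturating samples, letting them drain, weighing them, and drying them to constant mass at 105 °C. Express it as grams of water per gram of dry soil.

2. Dry a separate sample to find the water already present, in the same units.

3. Prepare untreated and solvent controls with the same amount of sand as the treatments. Make sure all solvent has evaporated.

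4. Calculate the grams of water per vessel as 500 × (0.55 × WHCmax − existing water content).

5. Finish mixing while the soil is dry or slightly moist, then water each vessel separately to avoid compacting it.

6. After two days, check water content in spare vessels without worms. It should be within 10% of the target value.

7. Add ten adults to each test vessel and record its weight. Incubate at about 20 °C, feed the adults weekly, and replace evaporated water throughout.

8. Remove the adults after four weeks, feed once more, and count juveniles after another four. Confirm that the controls meet the usual validity criteria before comparing the extracts.

The bench sheet is approved with its moisture setting unchanged.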